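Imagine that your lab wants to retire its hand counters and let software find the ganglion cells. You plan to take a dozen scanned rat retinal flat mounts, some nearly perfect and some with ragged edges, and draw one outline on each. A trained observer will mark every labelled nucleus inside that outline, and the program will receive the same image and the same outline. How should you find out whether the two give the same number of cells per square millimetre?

Those ragged edges may have caught your attention, and in another experiment they would matter. The rat retina has few ganglion cells near its margin, so a mount missing that margin has a higher average density. If you were comparing groups of animals whose mounts differed in coverage, you would line the maps up on the optic disc and compare the territory common to all of them.

But look at what is being compared today. The observer and the program work inside one outline. Whatever periphery is missing for one is missing for the other, and the denominators are identical. Any disagreement has to come from the counting.

So divide each count by the outlined area, just as you normally would. For every retina, subtract the manual density from the automated density, and plot that difference against the mean of the pair. Report the average difference as the bias, with limits of agreement 1.96 standard deviations of the differences on either side. Keep the full outlines, and adopt the software if those limits fall within the tolerance you set beforehand.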